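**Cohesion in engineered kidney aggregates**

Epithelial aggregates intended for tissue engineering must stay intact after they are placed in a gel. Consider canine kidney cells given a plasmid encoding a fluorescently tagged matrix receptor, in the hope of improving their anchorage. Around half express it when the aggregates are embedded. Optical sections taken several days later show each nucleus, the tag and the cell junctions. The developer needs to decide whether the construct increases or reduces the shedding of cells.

The decision rests on comparing these aggregates with others that received only the fluorescent tag. Untagged cells within a test aggregate cannot be assumed normal, because expressing cells pull on them and alter their surroundings. Shedding can occur mainly among these untagged cells. The tagged cells then look well anchored by comparison, and a construct that breaks up the tissue is judged to strengthen it. The error can therefore change the direction of the conclusion.

Begin by growing tag-only aggregates in separate wells, with the same diameter and transfection efficiency. In both preparations, assign every cell a reporter status and a location in the core, at the rim or free in the gel. Let S be the number of free cells in a group divided by all cells in that group, and calculate three quantities.

- The net effect is S(all, receptor) − S(all, tag-only).
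- The effect on neighbors is S(untagged, receptor) − S(untagged, tag-only).
- The effect in expressers, including influences from surrounding cells, is S(tagged, receptor) − S(tagged, tag-only).

These are differences because control shedding may be zero. The net effect is reported first, and the others show where it arises. Each is calculated per independent transfection, with the number of repeats chosen from the scatter in a pilot.

Next, apply the same subtractions to junctional E-cadherin, holding location and microscope settings constant. Include vimentin and N-cadherin, as cells can become partly mesenchymal without losing E-cadherin. Record circularity (4π × area/perimeter²) as well, since protruding strands may add little area.

Neighbor responses are not firmly established, and cells that have lost the plasmid can mimic them. The direct test is to build aggregates containing distinctly labeled, never-transfected cells and ask whether those cells leave more often beside receptor transfectants than beside controls. Untagged cells become an acceptable internal reference once they are shown to behave like those in tag-only aggregates.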